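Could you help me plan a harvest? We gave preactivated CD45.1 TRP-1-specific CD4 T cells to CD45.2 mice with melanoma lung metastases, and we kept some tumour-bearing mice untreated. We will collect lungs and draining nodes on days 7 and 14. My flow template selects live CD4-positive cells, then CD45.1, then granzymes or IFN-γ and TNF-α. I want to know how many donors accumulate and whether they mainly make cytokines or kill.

Change the gate order so that CD45.1 defines your donors. Within a week, activated tumour-specific cells can yield a large CD4-negative population in tumour-bearing tissue. These cells tend to carry more granzyme, kill better and co-produce cytokines less often. Your template would discard them, making the response look smaller, less cytotoxic and more polyfunctional than it is.

1. Retrieve your records of input purity and CD4 expression, and harvest without CD4 enrichment.
2. Gate live singlets and then CD45.1, using the untreated mice to set the boundary. Count this entire population.
3. Divide it by CD4 in an unstimulated aliquot, because restimulation can itself lower CD4. Do this for each organ and day, as lungs may be more affected than nodes.
4. Report counts, granzymes A and B, and peptide-induced cytokines for all donors and for both subsets.
5. Check that the negative subset expresses TCRβ, responds to TRP-1 peptide and lacks CD8, B-cell, NK, myeloid and erythroid markers. Stain CD4 after permeabilisation to look for internalised protein.
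6. To measure killing, sort both subsets. Culture each with an equal mixture of differently labelled MHC-II-positive targets carrying TRP-1 or irrelevant peptide, starting at ten effectors per target for 16 hours. Percent killing is 100 × (1 − R/R₀), where R is the surviving cognate-to-irrelevant ratio with effectors and R₀ is that ratio without them.

The evidence for this behaviour is narrow, so let your own samples tell you how large the subset is. Finding it will not show that it is needed for tumour control. To claim that CD4-positive cells converted, you would also need stringently sorted input, since a few negative cells could have expanded after injection.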